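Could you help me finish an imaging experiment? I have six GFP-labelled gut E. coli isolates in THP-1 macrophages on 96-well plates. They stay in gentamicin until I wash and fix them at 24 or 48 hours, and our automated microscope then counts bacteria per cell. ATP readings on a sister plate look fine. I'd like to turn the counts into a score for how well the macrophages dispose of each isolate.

What stands out is that gentamicin is present right up to fixation. Any bacterium that gets out alive is killed and rinsed away, so your images give the macrophage credit for it. An ATP average can stay normal while occasional dying cells expel their contents.

Add an unfixed plate for each time point. At 22 or 46 hours, rinse at least twice, plate the final rinse to check for stragglers, and refill without antibiotic. Two hours later, plate all that medium, then lyse the cells and plate them separately. Divide medium colonies by medium plus lysate colonies, both calculated per well, and display this fraction beside your image score. An isolate with sparse images but a large fraction cannot yet be called easily killed.

Pilot the timing on your microscope by watching each isolate's released bacteria in the same culture medium. If they divide before two hours, use a briefer collection. Optical density is too insensitive for this check.

Release rates are known for few isolates, so film some live wells too, to see whether yours are ejected or carried off in detached cells.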